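A delivery researcher would naturally assume that an endocytosis inhibitor leaves DNA particles waiting on the cell surface. Yet pretreatment can also reduce their attachment, for unknown reasons, so a weak internal signal overstates the block to entry.

Sleep researchers face something similar when they silence engineered mouse neurons with ivermectin. High doses keep mice awake even without the engineered channel, making the neurons look sleep-promoting. In both fields, one drug moves the measurement by two routes, and only one gets counted.

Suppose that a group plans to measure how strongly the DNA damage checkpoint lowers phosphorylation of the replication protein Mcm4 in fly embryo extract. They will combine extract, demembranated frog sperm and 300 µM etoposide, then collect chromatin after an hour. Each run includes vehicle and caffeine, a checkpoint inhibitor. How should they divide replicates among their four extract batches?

Replication cannot separate two effects that occur in every tube. Etoposide is meant to trigger the checkpoint, but here it also meets sperm that have yet to become nuclei. Assembly, like particle attachment, is an earlier step on which the readout depends, and impairing it could inflate the estimate.

In frog egg extract, such early addition can trap topoisomerase II on chromatin, stunt nuclei and reduce binding of the kinase Cdc7 independently of the checkpoint. Because Cdc7 is normally in surplus, even a caffeine-reversible loss of phosphorylation probably needs this defect too. Reports from different laboratories conflict, and for flies it is only a suspicion.

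The group should spend one batch comparing additions at 0, 15 and 30 minutes, with and without 5 mM caffeine, measuring nuclear size and bound Cdc7. The other three can be independent replicates, dosed once microscopy shows nuclei, with checkpoint activation verified. The frog timing, about 30 minutes after sperm, is the starting point.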